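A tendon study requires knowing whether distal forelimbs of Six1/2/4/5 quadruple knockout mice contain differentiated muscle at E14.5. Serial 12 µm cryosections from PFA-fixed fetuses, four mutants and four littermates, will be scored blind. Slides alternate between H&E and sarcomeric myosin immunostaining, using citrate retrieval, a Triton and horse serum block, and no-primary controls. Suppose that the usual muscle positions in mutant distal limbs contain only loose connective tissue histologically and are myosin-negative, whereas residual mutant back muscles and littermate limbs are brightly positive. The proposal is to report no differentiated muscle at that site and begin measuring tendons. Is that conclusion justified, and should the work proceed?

Six genes help drive the fast muscle programme, so a mutant fibre could lack a particular myosin and escape an isoform-specific antibody. That would be the most plausible route to a false absence in this genotype. Here, though, the stain is for sarcomeric myosin, and residual back muscle in the mutants themselves is bright. Limb fibres could conceivably differ from back fibres, but H&E does not depend on any epitope. Bundles of eosinophilic myotubes are recognisable at E14.5, and the positions where they belong contain only loose connective tissue.

Technical failure is similarly hard to sustain. Overfixation or inadequate citrate retrieval should also have affected the mutant back and the littermate limbs. Endogenous mouse immunoglobulin, which horse serum would not block, could add background if the primary is a mouse antibody, but that would create signal where none was found. A small or displaced muscle is unlikely to fall between samples, because the sections are serial, both sets of slides can reveal muscle, and even a small belly spans many 12 µm sections. Agreement across four mutants scored blind is adequate for a difference this stark.

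The remaining possibilities concern what the claim covers. Undifferentiated precursors could be present, or differentiation could occur later, but neither contradicts a statement about differentiated muscle at E14.5. Separating failed migration from failed differentiation would answer a question that the tendon study has not asked. Loss of limb muscle with some back muscle retained is also biologically coherent, since limb muscle depends on migrating precursors that need Six1 and Six4. Whether any tendon defect results from missing muscle or more directly from Six loss is a matter for later interpretation, and further muscle staining would not settle it.

Two methods with different weaknesses agree, and the mutants carry their own positive control. The conclusion is justified as worded. Report that the distal forelimbs contain no differentiated muscle at E14.5, and begin measuring the tendons.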